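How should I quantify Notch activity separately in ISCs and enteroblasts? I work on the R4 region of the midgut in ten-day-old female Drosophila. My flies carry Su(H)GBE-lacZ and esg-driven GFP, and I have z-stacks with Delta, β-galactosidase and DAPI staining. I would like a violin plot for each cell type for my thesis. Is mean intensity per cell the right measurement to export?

The light in your reporter channel comes from accumulated β-galactosidase, nonspecific background and spillover from nearby cells. With Su(H)GBE-lacZ, enteroblasts make plenty of enzyme, but the low Notch activity in intestinal stem cells (ISCs) yields nothing distinguishable from background. Mean intensity is fine, but your ISC violin would mainly show noise, probably however long you exposed.

The fix that matters most is switching to E(spl)mβ-lacZ, which generally labels ISCs weakly and enteroblasts strongly. If you cannot obtain it, validate an mα or m3 readout. Avoid substituting m8, which also oscillates in ISCs independently of Notch.

1. Raise mβ reporter flies, flies without the reporter, and reporter flies carrying Notch RNAi under esg-Gal4 or Dl-Gal4 with temperature-sensitive Gal80. Shift adults from 18°C to 29°C for up to a week, matching controls for temperature and reporter dosage.
2. Keep your staining panel. Call small Delta-positive cells ISCs, and their GFP-positive, Delta-negative neighbours enteroblasts. Ignore lacZ when assigning identity.
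3. Find settings on pilot guts that lift ISCs above the reporter-free background. If enteroblasts saturate, take a second, lower exposure and cross-calibrate the two.
4. Erode your 3D masks to reduce spillover. Export each cell's mean, then subtract the median of reporter-free cells of the same type.
5. Draw the violins beside those of the controls, keeping every value. An enteroblast cutoff would throw away the ISC signal.
6. Check that enteroblasts are far brighter than ISCs and that RNAi reduces ISCs to about background. Knockdown also produces ISC-like clusters and eliminates bright enteroblasts, so make sure that normal ISCs with no bright neighbour have signal too.

The evidence for this reporter is qualitative, so validate the quantification on your own images. Your thesis can compare accumulated expression, but should not claim a numerical fold difference in Notch activity.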